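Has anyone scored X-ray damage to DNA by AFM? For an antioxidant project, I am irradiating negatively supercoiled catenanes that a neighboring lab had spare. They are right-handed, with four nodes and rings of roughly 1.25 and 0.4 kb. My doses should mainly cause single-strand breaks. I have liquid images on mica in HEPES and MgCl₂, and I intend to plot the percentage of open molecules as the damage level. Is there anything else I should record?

Record the clustered percentage too, because that is the one likely to rise with damage.

A break in the large ring releases its negative supercoiling. That frees it to follow the positive writhe imposed by right-handed catenation, curling into a loop with the small ring around it. Undamaged molecules resist this curl. They also lose most of their own plectonemes on binding mica through magnesium, so they often lie open. Your plot could thus make a protective antioxidant seem harmful.

Run two pairs of controls under your imaging conditions. Intact and nicked unlinked plasmids will tell you whether plectonemes are mostly lost. Unirradiated and enzymatically nicked catenanes will give you the direction and range of the response. You need that second pair because the reversal has been established for just one geometry, and its explanation remains tentative.

For each molecule, count the crossing regions and the arms emerging from them. Keep taut, bow-tie and unclassified categories as well, and retain untraceable tangles in the totals. Finally, check several doses by gel electrophoresis.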